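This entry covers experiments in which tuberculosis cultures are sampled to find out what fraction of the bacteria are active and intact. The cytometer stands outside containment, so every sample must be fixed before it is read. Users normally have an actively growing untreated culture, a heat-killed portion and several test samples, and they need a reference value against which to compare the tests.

1. **Expect about 90–95% calcein-only and 0–5% Sytox-only in exponential controls.** Allowing for supposed loading and fixation losses can set the reference nearly 30 points too low. These ranges have a narrow basis, so verify them for your strain and medium.
2. **Label first, because both signals persist through fixation.** Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Add 0.5 µl per 100 µl dilute culture, with 0.2 µM Sytox green, for one hour at 37°C in darkness.
3. **Fix for safe handling.** Spin at 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. Removal from containment requires locally validated inactivation.
4. **Outline the entire stained live cluster to set its Sytox limit.** Unstained cells lack its dye background and supply only its calcein threshold. Outline stained, heat-killed cells separately.
5. **Run single stains and known live/killed mixtures.** They expose spillover and misplaced gates.
6. **Match controls by age.** Week-old cultures lose calcein-only cells to the double-positive region without any treatment.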